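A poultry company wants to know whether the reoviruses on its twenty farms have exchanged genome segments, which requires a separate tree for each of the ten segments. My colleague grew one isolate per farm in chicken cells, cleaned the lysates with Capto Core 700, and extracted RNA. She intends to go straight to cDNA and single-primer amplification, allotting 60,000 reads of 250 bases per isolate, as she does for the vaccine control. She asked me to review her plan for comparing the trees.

The trees need well-covered segments, and this preparation is unlikely to supply them. Resin and amplification leave so much host material that field isolates typically give 1–5% viral reads, although a culture-adapted control may look fine. At 2%, with two-thirds passing filters, her allotment gives under 10× mean depth. Missing or fragmentary segments could hide reassortment or produce unreliable groupings.

She should deplete the RNA before making cDNA. That means annealing DNA probes against chicken 18S, 28S and mitochondrial RNAs, digesting with RNase H, removing the probes with DNase I, and purifying on beads. Viral reads then usually exceed half.

Results vary and the supporting evidence is limited, so she should budget on 10% until a mapped pilot shows otherwise. For 200× depth, she needs 200 × 23,500 / (250 × 2/3 × 0.1), or about 280,000 reads per isolate.

Before building trees, she should confirm coverage of all ten segments. Divergent, well-covered copies of a segment suggest mixed strains, which could mimic reassortment and may require plaque purification.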